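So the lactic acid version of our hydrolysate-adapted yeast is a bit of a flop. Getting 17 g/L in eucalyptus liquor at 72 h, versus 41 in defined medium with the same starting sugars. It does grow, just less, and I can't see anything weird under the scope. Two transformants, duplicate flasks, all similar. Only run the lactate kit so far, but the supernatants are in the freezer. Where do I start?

Start by running the frozen supernatants and uninoculated liquor on HPLC for sugars, acetate, ethanol and lactate, and check their pH. My best bet is acid stress: eucalyptus liquor is rich in acetic acid, which becomes much more toxic as lactate lowers the pH.

- If glucose remains and the pH is below about 4.5, acid stress is likely. Start at pH 5.5 to 6 with 30 g/L calcium carbonate.
- If sugar remains at a reasonable pH, suspect nutrient shortage or other inhibitors. Try 5 g/L yeast extract, or a heavier inoculum precultured in diluted liquor.
- If mainly xylose remains, its use is probably being hit hardest by the inhibitors. Buffering and more cells should help.
- If the sugar is gone and ethanol is high, carbon is bypassing your lactate dehydrogenase. Check plasmid retention, if relevant, before boosting expression.
- If HPLC finds more lactate than the kit, the liquor is interfering. Spiking a sample with a known amount of lactate also tests this.

Next, compare liquor alone, with carbonate, with yeast extract and with both, including the adapted parent in plain liquor. If nothing helps and only the parent grows well, the transformants may have lost tolerance, so readapt them or treat the liquor with activated charcoal.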